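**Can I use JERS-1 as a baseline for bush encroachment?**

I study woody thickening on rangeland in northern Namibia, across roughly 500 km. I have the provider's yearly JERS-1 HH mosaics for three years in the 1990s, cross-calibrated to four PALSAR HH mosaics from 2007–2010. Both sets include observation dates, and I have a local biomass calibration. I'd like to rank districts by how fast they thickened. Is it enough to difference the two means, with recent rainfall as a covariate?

You could end up ranking districts by which orbit covered them. Both products are stitched from passes on different days, and an offset of just 0.5 dB is 12% in power, easily mistaken for years of thickening. Rainfall may explain little of it, probably in part because the strips were adjusted before you downloaded them. A simple mean still includes the bad passes.

Use your 12 possible before-and-after comparisons to find those passes.

1. Coarsen to hectare cells. For each comparison, work out 100 × (after − before) / (before × years apart) in linear power.
2. Lay down a box at least three or four strips wide. Try 240 km cross-track by 90 km along-track.
3. Group each comparison's cells by the day count between observations. Each group is one combination of passes.
4. Give each group three scores: lower quartile, upper quartile, and the proportion of cells over 10 Mg C/ha whose change beats the median of all comparisons.
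5. Mark the group if any score is in the top or bottom tenth for that box, pooling all comparisons.
6. Slide the box by a third of its width or height and redo this. Remove ground from a comparison if it was marked in over half its boxes.
7. Back at native resolution, average each period's backscatter and dates, weighting years by how many comparisons they still have there. This is what strips a bad pass of its influence.
8. Apply your biomass calibration, take the difference and divide by the gap between weighted dates. For error bars, fit weighted standard error against backscatter on unchanged land and propagate it with calibration error.

These settings come from one woodland region, and the benefit over moisture correction hasn't been measured, so try other boxes and cutoffs. Look for weaker strip edges, quiet stable sites and intact known clearings, and consider discarding any year striped throughout.

This won't catch a leftover offset between your two sensors, since that affects a whole period. It can also miss disturbances lasting a year or two, and the signal saturates around 50–75 Mg C/ha.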